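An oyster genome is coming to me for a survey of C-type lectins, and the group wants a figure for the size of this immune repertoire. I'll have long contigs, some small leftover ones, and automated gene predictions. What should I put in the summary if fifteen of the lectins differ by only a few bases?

I'd be tempted to check their domains and add all fifteen. But a convincing lectin tells me nothing about the DNA it sits in. Whiteleg shrimp is my reason for care: a virus of some 280 kb recurs in that genome, bearing host-like genes that appear to exaggerate its innexin and hyperglycemic hormone families. I don't know whether anything similar applies to this oyster, so fifteen is a working number.

Most of my effort should go into defining the repeated unit. I'll compare the lectin contigs with one another over their full lengths, then search whatever they share by protein similarity and by profile. Lectins set among several large DNA virus genes, say polymerase, capsid and envelope, are virus-borne. The small contigs may show too little to classify.

If a virus turns up, I'll first try assembling its consensus from genomic BLASTN hits, extended to both ends. Total matched length divided by consensus length estimates how many copies' worth the assembly contains, which I can compare with the lectin tally. Whether or not they agree, I'll assign each lectin by position and give the group separate host, viral and unplaced totals.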